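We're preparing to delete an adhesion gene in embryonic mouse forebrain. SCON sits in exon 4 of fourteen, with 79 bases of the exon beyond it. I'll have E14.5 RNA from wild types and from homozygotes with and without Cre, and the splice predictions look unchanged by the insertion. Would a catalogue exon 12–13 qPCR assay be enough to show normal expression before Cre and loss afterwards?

An exon 12–13 signal comes from every transcript containing that junction, regardless of what happened upstream. At an affected locus, SCON's donor joins the next native exon in a minority of transcripts before Cre and nearly every one afterwards, despite reassuring predictions. A distant assay can then look normal without Cre and show roughly a fifth of wild type when no intact message is detectable. Reports from different labs are mixed, and your allele may skip too.

Order an exon 4–5 assay to run beside the catalogue one. Normalise both to a reference gene and to wild type, using 100 × 2^(−ΔΔCt), and look for a shortfall at 4–5.

Next, amplify from exon 3 to exons 5 and 6 in all three genotypes, and sequence every band. Skipping subtracts 79 bases, whereas retention adds 189 before Cre or 55 after. Losing 79 shifts the frame and should disable the product, so locate the resulting stop and blot for the protein.

If Cre-negative embryos show skipping, phenotype your mutants against both them and wild types.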